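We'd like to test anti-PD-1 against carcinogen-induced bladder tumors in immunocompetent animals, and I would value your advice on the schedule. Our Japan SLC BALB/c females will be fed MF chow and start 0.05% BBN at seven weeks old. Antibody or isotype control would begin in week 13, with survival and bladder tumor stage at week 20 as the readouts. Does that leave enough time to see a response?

Use C57BL/6J males for this bladder study before you adjust any timing. Under your conditions, BALB/c females mostly develop invasive cancer of the ureter or renal pelvis, and under a fifth get bladder cancer. You would have few bladder tumors to treat. Survival would likely reflect upper tract disease, and the severe weight loss could be mistaken for antibody toxicity.

Should upper tract immunotherapy interest you, start with a small antibody-free pilot, logging body weight and water consumption. Budget for unexpected deaths in as many as a third. When a mouse declines, dies or reaches week 17, section its bladder, both pelves and both complete ureters, as disease is often unilateral. Report any unexamined mice both ways, as tumor-free and as tumor-bearing.

Keep MF throughout and document it. Feeding purified AIN-93G without added alanine from a week before BBN all but removes upper tract cancer at 17 weeks.

If the pilot confirms invasive upper tract tumors, you can use females for that indication. For your bladder question, order the males.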